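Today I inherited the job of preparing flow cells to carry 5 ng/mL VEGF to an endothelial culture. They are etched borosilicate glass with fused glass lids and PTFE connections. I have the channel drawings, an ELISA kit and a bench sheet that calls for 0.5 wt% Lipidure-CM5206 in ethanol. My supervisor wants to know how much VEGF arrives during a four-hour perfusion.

Protein recovery from a coated channel depends on whether the coating stays on the wall, and that depends on the material underneath. On PDMS, this MPC polymer can give almost no protection when applied from ethanol. There I would use 1:9 ethanol/chloroform by volume, which probably embeds the chains by swelling the rubber.

These flow cells are glass, including their lids, and the connections are PTFE. There is no PDMS to treat, and chloroform cannot swell glass, so it offers no such anchoring here. I will follow the bench sheet.

I will dissolve about 40 mg of polymer in 10 mL ethanol, fill the channels, drain them and let them dry completely. After rinsing with sterile buffer, I will perfuse VEGF at the working concentration and collect paired inlet and outlet samples over the four hours. Dividing each outlet ELISA concentration by its inlet value gives the delivered fraction. That answers my supervisor's question and doubles as the routine check on the coating.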